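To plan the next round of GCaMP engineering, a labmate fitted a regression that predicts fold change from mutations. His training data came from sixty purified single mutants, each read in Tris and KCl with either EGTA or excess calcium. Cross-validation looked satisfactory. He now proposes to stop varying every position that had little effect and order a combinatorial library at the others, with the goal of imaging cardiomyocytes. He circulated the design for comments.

The buffer behind every training label contains no magnesium, whereas the finished sensor will face around 1 mM free Mg²⁺. By binding calmodulin, this ion can lift a GCaMP's calcium-free baseline severalfold and leave its ceiling untouched. A mutation that prevents the lift could be very valuable in a myocyte yet score as neutral here. Cross-validation cannot expose that, because the held-out labels share the omission.

The order should wait until he has new labels. He should reread the parent and all sixty mutants, especially the apparently neutral ones, at both calcium endpoints with and without 1 mM free Mg²⁺. Protein concentrations should match, pH should be cytosolic, and the added salt must allow for chelation. He can then refit the model to Fsaturated/Fcalcium-free in magnesium, tracking saturated brightness as a separate outcome. Dividing the old labels by one common factor will fail, since sensitivity can change sharply with a single residue.

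Few variants have been characterized this way, so he should test several high and low scorers in cardiomyocytes before excluding any position.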